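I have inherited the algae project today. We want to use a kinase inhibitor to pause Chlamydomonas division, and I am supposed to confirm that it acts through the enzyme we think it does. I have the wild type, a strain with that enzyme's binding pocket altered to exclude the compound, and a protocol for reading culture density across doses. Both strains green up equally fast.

I should measure both enzymes' substrate phosphorylation at matched amounts without drug, then add two compounds to the plates. One must selectively inhibit the likeliest backup kinase. The other must inhibit my target, spare that backup, and be resisted by the altered enzyme.

Healthy cultures could conceal a half-active kinase propped up by another. If our compound hits that helper, resistance could disappear or invert. The precedent is slim, so I will look for the signature myself: extra sensitivity to the backup inhibitor, with none to the sparing compound. Finding it would leave our target unconfirmed but still possible.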